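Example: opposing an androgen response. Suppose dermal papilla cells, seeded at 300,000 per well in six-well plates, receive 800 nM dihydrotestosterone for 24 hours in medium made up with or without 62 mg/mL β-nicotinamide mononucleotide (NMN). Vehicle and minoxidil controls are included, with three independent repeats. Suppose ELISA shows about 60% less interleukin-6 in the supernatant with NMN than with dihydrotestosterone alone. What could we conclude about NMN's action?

I'll first put the two doses in the same units. NMN has a molecular weight of about 334, so 62 mg/mL is roughly 185 mM, more than 200,000 times the dihydrotestosterone concentration. Cell experiments with NMN usually use something like 0.1 to a few millimolar, and any effect through NAD synthesis should level off far below this dose.

Ordinary medium is about 300 mOsm/kg. NMN alone adds roughly 185, and the counterions from neutralizing it, or from using a salt, could take the total to around 650 or more. Cells would shrink within minutes and remain stressed for the full 24 hours. If the free acid is used without neutralization, it would also overwhelm the roughly 25 to 45 mM bicarbonate in typical medium and acidify it severely. Either condition could suppress protein synthesis, detach cells or kill them.

Is that enough to explain the result? The ELISA measures interleukin-6 accumulated per volume, so a 60% fall needs only an average of 40% as many functioning cells, or the same cells secreting at 40% of their usual rate. That is well within reach here. Milder osmotic stress can raise interleukin-6, but at this strength I expect general impairment to dominate. Neither the vehicle nor the minoxidil control reproduces this load.

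I could conclude only that this medium left less measurable interleukin-6, most likely through osmotic or acid injury. It would not show that NMN opposes androgen signalling. I would check whether the concentration was meant to be 62 µg/mL, about 185 µM, and then repeat across roughly 0.05 to 2 mM with pH and osmolality matched, including NMN without dihydrotestosterone. I would normalize interleukin-6 to viable cells, confirm that dihydrotestosterone raises it above vehicle, and measure an androgen receptor reporter or target gene before claiming antagonism.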